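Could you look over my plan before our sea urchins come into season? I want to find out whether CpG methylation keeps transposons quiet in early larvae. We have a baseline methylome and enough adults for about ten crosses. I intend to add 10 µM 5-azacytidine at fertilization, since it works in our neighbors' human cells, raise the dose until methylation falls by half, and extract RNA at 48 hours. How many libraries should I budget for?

Hold the library order until you have compared drugs. In invertebrate embryos, 5-azacytidine can stop gastrulation without measurably lowering methylation, so raising the dose may just give you dying embryos. Even related species respond differently.

Split each of three crosses among solvent controls, your drug, zebularine at 10, 25, 50 and 100 µM, and GSK-3484862 near 5 µM. The last can demethylate anemone embryos strongly without visible harm, but you must check it in urchins. Record division, gastrulation, survival and larval form.

Then measure the methylated fraction of CpG calls by shallow enzymatic methyl sequencing with conversion controls. Keep the lowest dose giving a repeatable drop in larvae that gastrulate and stay patterned, even if the drop is only a few percent.

Your budget follows from that drop, d, and the standard deviation of the paired differences, s. Allow roughly 8(s/d)² + 2 crosses for 80% power, with two libraries each, and recheck global methylation in them.

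Finally, analyze intergenic transposons separately, check that responders were originally methylated, and get genetic evidence before claiming causation.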